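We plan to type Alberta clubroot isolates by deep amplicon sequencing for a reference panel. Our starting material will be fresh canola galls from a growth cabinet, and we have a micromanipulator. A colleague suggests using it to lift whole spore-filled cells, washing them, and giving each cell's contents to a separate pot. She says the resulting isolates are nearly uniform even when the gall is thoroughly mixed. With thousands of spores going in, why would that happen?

The likeliest reason is that those spores mostly share one genotype, although infection of the seedlings might also thin out the diversity. She is right about the outcome. In galls like yours, one washed cell usually yields a nearly pure isolate, and roughly nine in ten establish, whereas lone spores can mostly fail. To see whether dilution would do as well, include pots given equally many bulk spores. A few isolates remain mixed, so go ahead with cells, sequence amplicons that show two alleles in the parent, and admit only clean isolates to the panel.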